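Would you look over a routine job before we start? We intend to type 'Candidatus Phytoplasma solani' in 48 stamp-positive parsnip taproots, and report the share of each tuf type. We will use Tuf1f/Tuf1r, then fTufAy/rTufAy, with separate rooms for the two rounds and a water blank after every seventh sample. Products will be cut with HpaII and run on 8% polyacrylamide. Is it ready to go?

With nested PCR, people tend to ask about contamination, and your separate rooms and frequent blanks already address it.

My attention goes to the fact that you will calculate shares from whatever a single method manages to read. Controls against false signals say nothing about true cases that give no signal, and shares are trustworthy only if those cases resemble the others. They also depend on each type having a pattern of its own.

Your primers can leave nearly half of stamp-positive beet taproots without a usable product. The explanation isn't known, and parsnip may behave differently, but another storage root is close enough to warrant a check. You might end up describing 48 infections from about 27. The digest is a firmer problem, because HpaII cannot distinguish tuf-d from tuf-b in any host. If tuf-d is present, your tuf-b share will be too high.

I would make two additions before starting. Have fusAF1, fusAF2 and tufBR1 in hand, and see how many of your first sixteen extracts give a clear band near 940 bp. Rerun any weak or negative ones, then and later, with fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1. This recovers most failures in beet, and your first batch should show whether it helps in parsnip. Also split every product between HpaII at 37°C and TaiI at 65°C, reading each against tuf-a, tuf-b and tuf-d references prepared with its own primers.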